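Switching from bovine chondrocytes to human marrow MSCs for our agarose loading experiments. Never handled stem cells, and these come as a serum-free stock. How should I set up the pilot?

Make the first pilot a free-swelling test of survival and differentiation, and add loading afterwards. Your casting method will transfer, but your medium may not. Serum-free MSC stocks can look fine in agarose on day 1 and still die over the next two weeks, in medium that suits both chondrocytes and pellets.

- Expand in the supplier's medium with its recommended coating, at about 5,000 cells/cm². Harvest at 70 to 80% confluence, bank early vials and use by passage 4 or 5. Detach with TrypLE and wash, as there is no serum to stop trypsin.

- Cast 20 million cells/mL in 2% low-gelling agarose at 37°C. A disc 4 mm across and 2 mm thick takes about half a million cells, so budget generously for offcuts.

- Compare plain agarose with agarose containing 0.5 to 1 mg/mL collagen I for attachment. Include pellets of 250,000 cells as a differentiation control, and a few chondrocyte discs to check casting.

- Use high-glucose DMEM with ITS+, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 40 µg/mL proline, 1 mM pyruvate and freshly added TGF-β3 at 10 ng/mL. Give about 1 mL per disc three times weekly.

- For MSC discs, include 5% defined expansion medium throughout induction, keeping some without it for comparison. With SPE-IV, this can preserve viability and still permit differentiation. Other media may differ, so titrate around 5% and check both outcomes.

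- Check live/dead staining on cut faces on days 1, 7 and 14. Take three or four discs per group for DNA and GAG on days 1, 14 and 28, adding collagen II staining and stiffness at the end.

If pellets do well but plain gels die despite the supplement, use the collagen blend. If both gels die, try embedding small overnight aggregates or giving a final passage in 10% FBS, with fibrin as the fallback. Poor pellets point to the TGF-β, donor or passage number.

Once survival holds, preculture for about three weeks before loading, because early compression can suppress MSC chondrogenesis. Start at 10% strain and 1 Hz for an hour daily, with unloaded controls. Expect less matrix than your bovine cells make, with collagen II possibly still intracellular at three weeks, and confirm with three donors before committing to the main study.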